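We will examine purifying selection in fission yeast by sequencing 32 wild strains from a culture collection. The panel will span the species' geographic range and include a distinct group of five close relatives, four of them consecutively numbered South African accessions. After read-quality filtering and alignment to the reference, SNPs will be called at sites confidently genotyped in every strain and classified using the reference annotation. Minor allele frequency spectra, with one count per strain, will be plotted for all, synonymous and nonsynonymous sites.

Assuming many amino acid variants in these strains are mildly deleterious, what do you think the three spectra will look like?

The familiar smoothly declining spectrum assumes that your strains are comparable draws from one mixing population, and your five relatives break that assumption. Fission yeast outcrosses infrequently, so a distinct group can share variants across much of its genome. Every variant unique to and shared by that group will be counted five times.

This need not involve many sites to show. In a neutral folded spectrum of 32 strains, roughly 26% of SNPs are singletons, 7% have a count of four and 6% a count of five. If the group's shared branch contributes just 5% of all SNPs, the fifth bin nearly doubles. A distinct lineage could easily supply that much.

Nor will the distortion cancel exactly between site classes. They share a genealogy, but variants on that branch are generally older and more thoroughly filtered by selection than recent private mutations, so they should make up a larger share of the synonymous spectrum.

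I would expect all three spectra to be rich in rare alleles and to decline overall, but with a second peak at 5/32, about 0.16. A peak at 4/32 could accompany or replace it if the four South African accessions are nearly identical and well separated from the fifth strain. Plotted as proportions, nonsynonymous SNPs should show the greatest singleton share, synonymous SNPs a smaller one, and all SNPs probably an intermediate one. The bump reflects your sampling and should not be read as selection. Replot with one representative of the group: the bump should collapse, with its variants moving into the singleton bin, while the nonsynonymous skew towards rarity persists.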